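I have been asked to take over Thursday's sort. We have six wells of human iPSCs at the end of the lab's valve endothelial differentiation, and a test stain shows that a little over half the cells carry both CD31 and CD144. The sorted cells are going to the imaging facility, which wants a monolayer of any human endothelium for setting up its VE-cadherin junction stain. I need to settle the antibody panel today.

The usual CD31+ CD144+ gate has a flaw: it collects vascular endothelium along with endocardium, even from a valve protocol. If I needed a valve expression profile, I would sort further for live LEPR+ CLDN5− cells, avoiding NPR3 because valve endothelium lacks it. But the facility will take any endothelium, and both subtypes form VE-cadherin junctions, so neither is a contaminant here. Splitting them would only cost me cells. I will stain for viability, CD31 and CD144, collect the live double-positive singlets, and plate them.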